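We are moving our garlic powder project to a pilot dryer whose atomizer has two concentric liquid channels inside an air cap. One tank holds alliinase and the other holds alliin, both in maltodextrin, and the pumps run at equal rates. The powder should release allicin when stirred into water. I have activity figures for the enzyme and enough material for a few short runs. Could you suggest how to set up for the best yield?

Connect the alliin tank to the central channel and the alliinase tank to the surrounding one. Burying the enzyme looks safer, but it tolerates mild drying in maltodextrin. The larger danger is making unstable allicin inside the dryer. Alliin probably diffuses into the droplet's center, where any enzyme stays wet and working longest, so a central enzyme feed can cost over a fifth of your yield. Since the evidence is limited to laboratory scale, spend one run with the tanks swapped. Dissolve both powders, wait an hour, and compare allicin per milligram of alliin loaded.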